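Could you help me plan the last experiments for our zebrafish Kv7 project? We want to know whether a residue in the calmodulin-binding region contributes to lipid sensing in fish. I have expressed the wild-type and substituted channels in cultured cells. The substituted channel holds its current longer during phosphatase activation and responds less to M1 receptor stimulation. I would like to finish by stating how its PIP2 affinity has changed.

Test the direction by adding PIP2, because a Kv7 mutant can withstand both treatments and still require more lipid. Record each channel with and without PIP5K at matched DNA amounts, then divide mean current density with the kinase by that without it, using a saturating voltage. Low basal density, normal surface expression and a larger boost that restores wild-type levels indicate lower apparent affinity. Healthy density with a smaller boost supports higher affinity. Describe decay and recovery separately as kinetics. The precedent is slim, so confirm your fish result with a diC8-PIP2 titration in excised patches.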